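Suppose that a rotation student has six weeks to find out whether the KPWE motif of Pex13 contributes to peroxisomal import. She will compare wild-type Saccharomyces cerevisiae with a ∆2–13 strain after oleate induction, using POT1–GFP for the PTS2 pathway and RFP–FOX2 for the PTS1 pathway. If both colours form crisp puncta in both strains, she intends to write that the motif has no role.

**1. Why would that conclusion be wrong?**

The native amount of Pex7, the PTS2 carrier, masks this mutant's defect. Under oleate induction, ∆2–13 cells look normal until Pex7 is reduced about tenfold. They then show a pronounced loss of PTS2 import, while wild type continues to import normally. Her planned comparison covers only the condition in which the strains look alike.

**2. Which experiment answers her question?**

She should repeat the comparison with carrier in short supply. First, she places a tetracycline-responsive riboswitch just upstream of the PEX7 start codon in each strain and adds one C-terminal FLAG tag. Next, she induces for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40, with 250 µM tetracycline. She then images both strains side by side at native and lowered Pex7. Finally, she blots those very cultures, because deeper depletion in the mutant could imitate a defect. The decisive pattern is mislocalized POT1–GFP in the depleted mutant alone, with RFP–FOX2 still imported.

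**3. What does fractionation add, and what should she write?**

It reveals abnormal carrier distribution even at native expression. She clears lysates at 2,000g, collects membranes at 20,000g, solubilizes them and immunoprecipitates Pex7–FLAG, comparing pellet with total for each strain. Pex7 is enriched in the mutant's pellet. As controls, deleting PEX18 and PEX21 removes the enrichment, while deleting PEX5 and PEX9 has little effect.

Inefficient return from the matrix probably explains this, but complexes could also be held up during entry. A pellet cannot distinguish the two sides of a membrane, so placing Pex7 inside would take protease protection. With the imaging pattern above, she should write that the motif is required for PTS2 import when Pex7 is limiting.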